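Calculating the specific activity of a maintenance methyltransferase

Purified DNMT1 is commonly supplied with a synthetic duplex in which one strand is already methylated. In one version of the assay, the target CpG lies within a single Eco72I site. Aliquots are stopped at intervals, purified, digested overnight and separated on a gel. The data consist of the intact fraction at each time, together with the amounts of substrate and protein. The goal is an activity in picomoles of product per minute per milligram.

Intact DNA cannot be equated with product, because much of the starting substrate also survives. Nor does its one methyl group protect it completely. At 1.8 units of Eco72I per pmol for 16 hours at 37 °C, very roughly half of a hemimethylated duplex is cleaved, whichever strand is marked, while fully methylated product resists.

First anneal unmethylated, top-methylated, bottom-methylated and fully methylated versions of the substrate. Establish a digest that cuts all of the first and spares the last. Then measure h, the fraction cut for the orientation used in the assay. One half is only a rough guide and may not hold at another dose, time or sequence.

With no unmethylated DNA present, the cut fraction is C = hH, where H is the remaining substrate fraction. The product fraction is therefore 1 − C/h. For example, if h is 0.5, a lane that is 60% intact represents only 20% conversion.

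Multiply each product fraction by the picomoles of substrate, fit the initial slope against time, and divide by the protein mass. Merely subtracting the time-zero band would understate activity about twofold.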